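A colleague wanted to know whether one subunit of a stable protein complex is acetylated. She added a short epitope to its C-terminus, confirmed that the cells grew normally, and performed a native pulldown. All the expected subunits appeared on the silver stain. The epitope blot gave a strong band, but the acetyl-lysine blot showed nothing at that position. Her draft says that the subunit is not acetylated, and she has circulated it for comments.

The conclusion is premature, because only the tagged form of the subunit has been examined. A terminal tag can suppress a protein's modification while leaving growth and assembly apparently normal. Her controls establish that the fusion is present and joins the complex, but none establishes that it is modified as the native protein would be.

The epitope's small size does not settle this. Neither would its distance from likely sites, since a terminus can be needed for acetylation elsewhere in the protein.

The essential revision is to purify the untagged subunit through a tagged partner.

1. Return to cells with the unaltered target gene. Tag a stable partner that recovers the target well and whose fusion migrates elsewhere on the gel.
2. Repeat the pulldown with washes that preserve the complex.
3. Use part of the eluate for silver staining and the remainder for blots. Establish by trial which gel resolves the target, as predicted masses can mislead.
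4. Identify its band by mass spectrometry or by its loss in a deletion strain.
5. Read acetylation at that band, preferably with two independent antibodies, because each sees a different set of sites. A blank bait band is inconclusive.
6. Run the original preparation alongside, and divide each acetyl signal by the amount of target recovered.

A clearly higher ratio for the untagged protein would indicate that the epitope interferes, and that construct should then be dropped from acetylation work. If both forms are blank and a positive control works, she can report that these antibodies detect no acetylation under these conditions.

This concern rests on unquantified evidence from a single protein, and many proteins may be unaffected. The side-by-side comparison will show whether it matters for hers. A second bait would help to check for effects of the partner's tag.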